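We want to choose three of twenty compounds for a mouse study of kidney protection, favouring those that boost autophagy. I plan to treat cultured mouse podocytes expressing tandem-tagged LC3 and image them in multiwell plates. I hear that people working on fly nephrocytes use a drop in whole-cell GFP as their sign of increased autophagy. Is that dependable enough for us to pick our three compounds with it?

A hasty ranking could send autophagy inhibitors into your mice. In fly garland nephrocytes, picking the brightest cells selects Atg5 or Tsc1 knockdowns, which inhibit autophagy, and discards Tor knockdown, which induces it. Scoring the drop in GFP works for those genotypes, without necessarily beating puncta or ratios. But agreement between labs is incomplete, and the rule may not carry over to podocytes or drugs, so reversing your scale on trust is also risky.

Calibrate first with nontargeting, mTOR and Atg5 knockdowns in your reporter line, adding vehicle and a known inducing drug. Acquire both channels at constant settings in independent cultures. Divide each culture's whole-cell GFP by the mean of its matched controls, and count puncta alongside. Look especially for inducers that fade the cells without producing clear spots.

If induction lowers GFP and Atg5 knockdown raises it, shortlist compounds that dim healthy cells, and confirm autophagy by electron microscopy before committing animals. If that pattern is absent, choose your three by whichever readout follows the controls, whether puncta or electron microscopy.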